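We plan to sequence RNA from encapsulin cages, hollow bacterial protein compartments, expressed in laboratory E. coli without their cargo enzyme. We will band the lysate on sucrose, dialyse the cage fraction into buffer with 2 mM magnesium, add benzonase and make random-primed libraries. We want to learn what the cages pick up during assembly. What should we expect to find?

**Best answer**

Many would ask whether the nuclease will work after dialysis, but you have supplied the magnesium it needs.

I would think harder about treating recovery with a container as residence in it. Bulk assays also count whatever clings to the container or lies alongside. Microbiologists meet this when they culture ground-up lymph nodes: bacteria lodged in the capsule and attached vessels form colonies too, exaggerating entry into the immune tissue.

Your fraction is the whole dissected node, and the cage interior just one compartment. I would expect rRNA, some perhaps from cellular complexes sedimenting nearby, which would inflate apparent capture.

In reovirus work, cellular RNA can withstand organic extraction, CsCl banding and benzonase without any capsid. For bacteria and sucrose this is only a suspicion, so measure it. Take equal numbers of empty-vector cells through every step, ideally in three preparations, collecting the same gradient position. Record yields and sequence both. Consider only RNAs significantly enriched over that fraction, starting at eightfold, and check them by RT-qPCR on equal fraction volumes.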